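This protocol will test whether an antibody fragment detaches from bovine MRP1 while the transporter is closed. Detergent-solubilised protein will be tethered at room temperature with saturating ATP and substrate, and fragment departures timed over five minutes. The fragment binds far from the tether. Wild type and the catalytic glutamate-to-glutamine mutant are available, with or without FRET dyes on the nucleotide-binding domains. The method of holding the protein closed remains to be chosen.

Obstruction by the tether would be the usual concern, but the distant binding site makes that unlikely. More important is that the mutant, the obvious pick, eliminates only one means of reaching an unwanted state. A backup can keep supplying what we believe we have abolished. Human cells without the chaperone COSMC, for example, can retain traces of a sugar structure thought to require it, probably thanks to a related chaperone.

For MRP1, the unwanted state is the open one, and the backup to hydrolysis is reversal of closure. Fragments leaving during open intervals would be wrongly counted as leaving closed protein.

This backup is far from weak. Mutant and wild type both reopen in about half a minute, however convincing the closed structure and however well the mutation holds TmrAB. Vanadate is an alternative, but it leaves certain transporters predominantly open. Add these steps:

1. Prepare FRET-labelled mutant, wild type with 1 mM orthovanadate, and wild type alone, each with 5 mM Mg-ATP and saturating substrate.
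2. Incubate until closed occupancy plateaus, and record its value.
3. Time closed dwells with and without the fragment, using light weak enough for five-minute traces, and correct for bleaching.
4. Use a trap only if its lifetime comfortably exceeds the assay. Otherwise, follow FRET during the assay and censor each trace at its first opening.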